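Look quickly at RNA from mouse gut cultured overnight, and you might declare that your stimulus did nothing. Yet the villi, those little fingers on the lining, fall off during culture, and the response can lie entirely in them. Lift out the tissue, discard the liquid, and you have thrown away your result.

Notice how general that is. Whenever staying attached is linked to the trait you care about, collecting only what stays attached biases your answer.

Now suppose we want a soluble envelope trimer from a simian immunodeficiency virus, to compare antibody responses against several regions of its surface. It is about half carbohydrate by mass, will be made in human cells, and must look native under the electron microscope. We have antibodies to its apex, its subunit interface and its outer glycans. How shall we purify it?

Any of those antibodies would collect by attachment. The bound trimers are our piece of gut, and the unbound ones float away like villi. If those display some region particularly well, we will underrate the responses against it.

You might expect trouble only where the column antibody binds. But a column keeps whole molecules, and distant epitopes can shift too, probably because glycans vary together across the surface. One HIV-1 trimer, selected at its apex with PGT145, binds less CD4-site and V3-glycan antibody than when selected with PGT151 or 2G12, while looking just as native.

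For our simian protein, we can only suspect this, so we test. Share one harvest among the candidate columns, taking the least selective as a reference. Give each the same size exclusion. Measure every major epitope cluster by surface plasmon resonance at equal capture, and pick the column that preserves the regions we need.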